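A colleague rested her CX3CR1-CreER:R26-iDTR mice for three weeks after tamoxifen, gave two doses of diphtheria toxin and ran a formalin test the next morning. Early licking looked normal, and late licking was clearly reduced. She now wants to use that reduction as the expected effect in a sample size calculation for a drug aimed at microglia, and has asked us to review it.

Testing straight after the toxin is customary, but it catches dorsal root ganglion macrophages while they too are depleted. The three-week rest does not protect them. Since they can promote pain, her reduction may overstate the microglial share by an unknown amount and leave the drug experiment underpowered. Normal early licking is no reassurance, as macrophage depletion with clodronate can also reduce only the late phase.

She should obtain a new estimate before calculating anything. Counting the final toxin dose as day 0, she should inject formalin and score it on day 3, when ganglion macrophage numbers have rebounded and spinal microglia remain scarce. Support for that date is limited, so she should first confirm it with cell counts before toxin and on days 2 to 4.

The tested mice then need Iba1 staining of cord and lumbar ganglia, and F4/80 staining of paw skin. If only the cord remains depleted, she can use the new effect and its variance, allowing that a drug may achieve less than ablation.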